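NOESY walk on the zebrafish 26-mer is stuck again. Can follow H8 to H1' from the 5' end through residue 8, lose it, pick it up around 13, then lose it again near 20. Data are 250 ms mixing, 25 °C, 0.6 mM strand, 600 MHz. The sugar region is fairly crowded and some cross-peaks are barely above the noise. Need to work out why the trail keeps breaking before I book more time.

Assuming this is a quadruplex, the likeliest explanation is that residues 9 to 12 and those near 20 lie in loops. Propeller loops routinely break the walk because their bases don't stack on their neighbours, and more scans won't fix that. Syn guanines come next, since the usual sequential peak into a syn residue is weak or absent. After that I'd suspect overlap, then exchange broadening.

Your existing data should separate these, so look at each unassigned base proton's cross-peak to its own H1'. A sharp peak without sequential partners suggests a loop. A very intense one suggests syn, while a broad, faint one points to exchange. If you count too few peaks and some look doubly strong, suspect overlap.

Then try bridging the gaps through H2'/H2'' and H3', using thymine methyls and cytosine H5/H6 pairs as anchors. At syn to anti steps, look for the reverse contact, from the syn H8 to the following H1'. Reprocess with a gentler window too, as this may recover the marginal peaks.

Before booking a long run, take 1Ds at 15, 25 and 35 °C, staying well below the melt, and choose the sharpest, best resolved condition. Extra minor iminos suggest a second fold. If everything is broad and sharpens on diluting an aliquot fivefold, suspect aggregation, and reanneal dilute in lower salt before reconcentrating.

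I'd then book about two days in D2O for a 300 to 350 ms NOESY, a 60 to 80 ms NOESY, a TOCSY and, with a cryoprobe, a natural-abundance 13C HSQC. At the short mixing time, syn H8 to H1' peaks stand out, about as strong as cytosine H5/H6. Higher field is worthwhile if overlap dominates.

If the gaps survive, connect the guanine tracts through imino to H8 contacts in water. For anything still ambiguous, a few samples with 2 to 4% site-specific 15N/13C labelling will settle more than another NOESY.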